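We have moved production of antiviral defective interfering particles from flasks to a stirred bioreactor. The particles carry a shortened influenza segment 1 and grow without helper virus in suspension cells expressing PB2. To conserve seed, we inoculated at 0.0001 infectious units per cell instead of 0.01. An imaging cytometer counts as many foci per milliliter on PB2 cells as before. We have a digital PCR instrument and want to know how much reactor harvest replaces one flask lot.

Start with what makes a focus. The cells provide PB2, so a particle needs only the other seven segments. If a fraction f carries the interfering segment, the useful titer is roughly f × focus titer.

Now consider how f changes. At multiplicity m, Poisson statistics give the share of infected cells receiving multiple particles as about m/2 when m is small. Early infections are therefore solitary, and a particle missing the segment founds a lineage missing it. Co-infection restores the segment, but a smaller inoculum adds rounds before co-infection becomes common. Thus f can fall while titer holds, and suppression can weaken more than tenfold.

Measure both lots by replicate reverse transcription digital PCR, using a primer across the deletion junction, and calculate:

R = junction copies / mean of segment 5 and segment 8 copies.

Lower R with agreeing references suggests segment loss, although bulk RNA cannot prove it. Establish equivalent volumes by comparing dilutions of each lot in ordinary cells, challenged at multiplicity 0.01, and counting released plaques on ordinary cells. If the reactor lot is weaker, retest production near 0.01.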